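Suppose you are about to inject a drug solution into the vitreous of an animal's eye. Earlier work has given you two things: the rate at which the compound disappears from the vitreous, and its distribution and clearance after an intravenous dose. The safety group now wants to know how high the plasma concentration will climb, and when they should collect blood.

Simulate two routes into blood, one direct and one through a transit compartment that empties about as slowly as the vitreous. Such a stage can move a small molecule's plasma peak from 2 hours to 10–24, which direct transfer alone would miss. Other drugs peak early, and the evidence is mixed, so test yours. Collect blood frequently from the first hour through three vitreal half-lives, continuing to six. Then lock the measured vitreal and systemic rates, fit the transit rate to those samples, and see which route reproduces the curve.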